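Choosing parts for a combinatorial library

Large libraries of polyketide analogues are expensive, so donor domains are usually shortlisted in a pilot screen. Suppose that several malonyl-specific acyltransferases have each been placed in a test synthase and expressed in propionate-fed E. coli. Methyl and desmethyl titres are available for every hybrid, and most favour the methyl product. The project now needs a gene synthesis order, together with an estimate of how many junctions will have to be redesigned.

Repeat the pilot with added malonyl-CoA supply before ordering anything. Use a host expressing the malonate importer MatC and the ligase MatB, and feed 20 mM each of neutralized sodium malonate and propionate. With propionate alone, malonyl-CoA is so scarce that useful domains can make mainly methyl product, so the order would omit good parts and pay for needless redesign. Supplementation can move ratios more than a hundredfold, but donors may respond unequally, so retest each beside unsupplemented controls. Build the shortlist and redesign estimate from the supplemented ratios and absolute desmethyl titres.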